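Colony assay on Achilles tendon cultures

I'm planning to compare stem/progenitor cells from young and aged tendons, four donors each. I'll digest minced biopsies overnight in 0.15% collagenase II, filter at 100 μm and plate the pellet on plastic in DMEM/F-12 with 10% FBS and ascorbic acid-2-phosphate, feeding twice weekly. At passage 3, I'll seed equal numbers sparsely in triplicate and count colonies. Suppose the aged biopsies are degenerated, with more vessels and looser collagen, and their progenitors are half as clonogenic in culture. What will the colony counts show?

The aged cultures should give roughly half as many colonies as the young ones for the same number of cells seeded, reflecting their lower clonogenicity.

Because the aged biopsies have more vessels, their digests will contain more blood and endothelial cells, which might seem able to dilute the progenitors and exaggerate the difference. To do that, those cells would have to make up a substantial share of what you seed at passage 3, and this is unlikely. Red cells and most leukocytes do not attach and are removed with feeding. Macrophages may attach, but they divide little and tend to stay behind on trypsinisation. Endothelial cells grow poorly on uncoated plastic in DMEM/F-12 with serum and no endothelial growth supplements, so the tendon stromal cells rapidly outgrow them. After three passages, any remainder should be far too small to affect a twofold difference.

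Looser collagen may change how many cells the digest releases, but seeding equal numbers after expansion removes that difference in yield.

Express the result as colony-forming efficiency, meaning colonies divided by cells seeded, using the same colony size threshold for both groups. If the young cultures gave 10%, for example, you would expect about 5% from the aged ones. Average the triplicates within each donor and compare four donors with four, expecting some scatter around that twofold gap.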